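A pharmacologist naturally assumes that tracer displaced by an unlabelled competitor was bound to receptors. With antibody fragments carrying cell-penetrating peptides, however, some displacement can occur on receptor-negative cells, possibly from nonspecific contacts. The receptor receives too much credit.

A botanist may similarly assume that iodide only removes peroxide from developing petals. Repeated doses also increase their superoxide signal, and nobody knows why, leaving two explanations for any change in shape. The shared pattern is an intervention with an overlooked second consequence.

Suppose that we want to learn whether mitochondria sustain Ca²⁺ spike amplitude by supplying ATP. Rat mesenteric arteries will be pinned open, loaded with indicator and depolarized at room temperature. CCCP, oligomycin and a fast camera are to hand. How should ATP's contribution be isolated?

Isolating a contribution by inhibition works only if nothing else that matters changes. Otherwise the target inherits the combined effect. Oligomycin, like iodide, can raise reactive oxygen species (ROS). These suppress oscillations, so oligomycin can mimic CCCP by a different mechanism, and ATP, like the receptor, is overrated.

Because laboratories report mixed results, test this directly. Compare vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM) with and without the mitochondrial antioxidant MitoTEMPO (10 µM), and measure total ROS and superoxide. Spikes that persist with antioxidant while the synthase is blocked argue against a need for mitochondrial ATP synthesis. If they stay suppressed, verify that the antioxidant prevented the ROS rise, then measure ATP.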